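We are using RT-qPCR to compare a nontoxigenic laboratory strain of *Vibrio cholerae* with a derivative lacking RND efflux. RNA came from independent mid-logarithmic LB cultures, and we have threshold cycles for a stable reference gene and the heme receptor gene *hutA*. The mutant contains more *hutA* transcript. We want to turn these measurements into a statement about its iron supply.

Begin with how the transcript is made. Iron shortage relieves Fur repression of *hutA*, while envelope stress induces it through CpxR. As a working approximation, the mutant-to-parent ratio is

R = F × C,

where F and C are the fold contributions of Fur and CpxR. With efficient primers, R = 2^(−ΔΔCt), where ΔΔCt is the mutant's target-minus-reference Ct minus the parent's.

One ratio cannot determine two unknowns. Reading R as starvation assumes C = 1, yet losing efflux activates Cpx in LB, apparently through retained vibriobactin. Added iron also turns Cpx off, as does deleting the synthesis gene *vibF*. Iron therefore pushes both factors toward one and cannot separate them. We need measurements that isolate each factor.

1. Because Fur acts on many operons, calculate R for *irgA*, *tonB1* and *vibF* from the same RNA. Shortage predicts a shared rise.
2. Because a raised C requires an active pathway, measure *cpxP*.
3. Most decisively, force C to one by deleting *cpxR* in both backgrounds, and assay all four strains together. If the *hutA* ratio falls to one and the panel is flat, Cpx explains the increase. If several ratios stay high, Fur derepression is supported.
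4. A flat panel counts only if it can respond. Apply about 130 µM dipyridyl for an hour, with and without equimolar iron. Include the deletions, since chelation can activate Cpx.
5. Compare growth in low-iron and supplemented media, with and without siderophore synthesis. A defect cured by removing synthesis suggests toxicity from retained siderophore.

In LB, expect F near one and a CpxR-dependent rise in *hutA* alone. If you find that, report no evidence of iron limitation in this medium. Until then, iron status is undetermined. The expectation rests on one background in mid-logarithmic growth, and excludes neither starvation elsewhere nor local iron loss from respiratory proteins.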